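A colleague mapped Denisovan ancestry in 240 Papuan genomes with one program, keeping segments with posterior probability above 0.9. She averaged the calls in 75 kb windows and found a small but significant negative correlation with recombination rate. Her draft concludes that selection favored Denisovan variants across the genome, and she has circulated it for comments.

Uneven detection could produce this sign. Tracts are longer where recombination is low, so more of them clear 0.9, regardless of sample size. Rebuild the map with other callers, other thresholds and mean posteriors. Decompose each version with maximal overlap Haar wavelets, then correlate coefficients at each scale, first between versions and afterward with recombination. Expect little agreement near 75 kb and good agreement only over several megabases. Favorable selection remains possible, but withhold the claim unless it survives these changes, and acknowledge that all the callers might share this bias.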